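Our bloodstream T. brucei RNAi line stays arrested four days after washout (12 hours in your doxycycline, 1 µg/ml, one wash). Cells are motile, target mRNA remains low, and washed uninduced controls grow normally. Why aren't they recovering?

My best bet is leftover doxycycline. One wash can easily leave 1% of the original medium, or about 10 ng/ml, and as little as 0.3 ng/ml can fully arrest a sensitive line. The persistently low mRNA fits, and your healthy controls argue against wash damage or contaminated serum.

In order of likelihood:

1. Drug was carried over. Wash three or four times in 10 ml of warm HMI-9, changing tubes, and reseed at about 1 × 10⁵ cells/ml. Next time, titrate 0.03, 0.1, 0.3, 1 and 3 ng/ml, going higher if your line needs it, and use the lowest dose that consistently arrests like 1 µg/ml. At such doses doxycycline can wash out well enough for recovery, and it may induce more reproducibly than tetracycline.
2. Drug is leaking back out of the cells. Wash again after two to four hours.
3. The arrest is irreversible. Motile cells may be unable to divide, and low mRNA could reflect their arrested state. Try pulses of four and eight hours.

To distinguish these, put filtered supernatant from the arrested culture, mixed 1:1 with fresh medium, on uninduced cells, with control supernatant alongside. Knockdown at 24 hours points to residual drug. Meanwhile, rewash the arrested cells and follow counts and mRNA for three days, allowing for a lag of a day or so. If mRNA returns without growth, check the protein before concluding that the arrest is permanent.

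If growth resumes only after a week or so, reinduce those cells, because RNAi escape mutants can pass for recovery.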